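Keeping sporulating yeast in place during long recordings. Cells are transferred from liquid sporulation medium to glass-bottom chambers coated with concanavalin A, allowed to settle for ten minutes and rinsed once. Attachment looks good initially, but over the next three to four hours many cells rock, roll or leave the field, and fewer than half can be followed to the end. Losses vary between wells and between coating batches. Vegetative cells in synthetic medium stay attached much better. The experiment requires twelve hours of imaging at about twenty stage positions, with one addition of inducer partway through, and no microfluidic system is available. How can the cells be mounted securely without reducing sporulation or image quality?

I would hold the cells under a thin agarose pad, since concanavalin A alone often grips sporulating cells poorly over long runs.

Cast 1.5 to 2% agarose in sporulation medium, about 1 mm thick. Settle cells on the coated glass, remove nearly all the liquid and lower a small pad on top without sliding it. The cells remain against the coverslip, preserving image quality. Keep them sparse and leave an air space, because sporulation needs oxygen. Humidify the chamber and allow 30 minutes at 30°C before setting positions, with autofocus and slow stage moves.

Add inducer as a small, prewarmed drop on top, calculating the dose for the combined pad and liquid volume. Avoid flooding, which floats the pad. Small molecules take tens of minutes to diffuse through, so measure the lag in a pilot.

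If induction must be faster, use open wells with better coating. Clean the glass with plasma or sodium hydroxide, apply 1 to 2 mg/ml concanavalin A from a fresh aliquot with about 1 mM each of calcium and manganese chloride, and rinse. Settle washed cells for 20 minutes and add inducer without exchanging the medium.

Compare both mounts in one overnight run, scoring retention and, at 24 hours, sporulation against the flask culture. If the pad lowers sporulation, make it thinner and load fewer cells.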